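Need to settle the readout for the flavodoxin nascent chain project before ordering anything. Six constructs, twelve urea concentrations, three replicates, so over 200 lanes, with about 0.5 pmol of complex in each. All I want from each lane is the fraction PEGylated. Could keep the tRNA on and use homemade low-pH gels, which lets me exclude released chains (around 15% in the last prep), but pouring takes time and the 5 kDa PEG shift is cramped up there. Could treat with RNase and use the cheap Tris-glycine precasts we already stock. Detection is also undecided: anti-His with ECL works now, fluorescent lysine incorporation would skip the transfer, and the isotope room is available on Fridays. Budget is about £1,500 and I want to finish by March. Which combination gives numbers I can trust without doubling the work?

I'll keep the tRNA on, buy neutral Bis-Tris precasts and detect with 35S methionine on a phosphor screen. RNase would merge the 15% released chains into the measurement, and they may differ in stability. Bis-Tris should preserve the linkage without any pouring, provided I don't boil. An 8% gel in MOPS, run long, should open up the shift, with 10 kDa PEG as the fallback.

The 216 samples fit on eighteen 15-well gels, one titration each with room for ladder, no-PEG and fully denatured controls. That is one replicate per Friday for three weeks, plus a pilot. Allowing roughly £400 for gels and £600 for label leaves some margin, subject to quotes.

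Isotope is linear, leaves the protein unchanged and avoids transfer, where PEGylated chains can behave differently and bias the ratio. ECL adds a narrow linear range. If Fridays prove too tight, fluorescent lysine is next best, once I've checked sensitivity and that the dye doesn't move the midpoint.

Before the bulk order, I'll run one construct to confirm band separation, signal and tRNA survival, then quantify shifted over total peptidyl-tRNA within each lane. Peptidyl-tRNA can run faster after intermediate urea on low-pH gels, so I'll check for that on the precasts with a no-PEG urea series and place boxes lane by lane. If the bands still overlap, I'll pellet the ribosomes after quenching to remove released chains, then use RNase and the stocked Tris-glycine gels.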